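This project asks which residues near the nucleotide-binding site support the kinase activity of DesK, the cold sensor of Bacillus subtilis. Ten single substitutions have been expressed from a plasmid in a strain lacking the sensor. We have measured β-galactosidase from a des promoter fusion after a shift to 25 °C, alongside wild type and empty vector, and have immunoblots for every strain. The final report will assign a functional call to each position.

**Basis for calls.** No residue will be declared unimportant from β-galactosidase, because a fraction of normal kinase activity may induce the promoter completely. Neither immunoblots nor additional cultures can exclude this.

**Primary measurement.** We will purify the variants, beginning with those that induce normally, plus wild type and a phosphoacceptor histidine-to-alanine control. Equal amounts will be incubated with [γ-32P]ATP and sampled within the linear range established for wild type. After SDS-PAGE, autoradiography will quantify label and Coomassie staining will quantify protein. Each series will be run at least three times.

**Calculation.** Background-subtracted label per protein will be regressed on time, and each slope divided by that of wild type. The cutoff is arbitrarily 0.5, to be lowered if variation among wild-type preparations reaches it.

**Classification.**
- Low activity with normal induction means important but masked in vivo.
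- Low activity with defective induction and receptor present means important.
- Normal results in both assays mean unimportant under these conditions.
- Defective induction with normal activity, or a confidence interval spanning the cutoff, means unresolved.

Weak variants will be checked for aggregation by size-exclusion chromatography, and both assays will be reported.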